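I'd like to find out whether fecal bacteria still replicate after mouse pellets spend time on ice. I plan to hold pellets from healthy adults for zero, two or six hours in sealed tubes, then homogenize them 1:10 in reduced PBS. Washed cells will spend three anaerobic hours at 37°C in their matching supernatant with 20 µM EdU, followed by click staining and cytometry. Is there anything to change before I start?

You are judging what cells can do by what they manage in a weak extract. That works only if the extract supplies everything the task requires, since otherwise lack of materials is indistinguishable from lack of ability. Muscle researchers see this when stretched mouse muscle fails to increase protein synthesis detectably in a simple buffer, despite having glucose and amino acids. It succeeds in complete medium, possibly thanks to the extra nutrients.

Your supernatant is the simple buffer here. Stored samples would look ruined, and even the fresh ones would offer no baseline against which to measure damage.

So yes, change the incubation. Even fresh mouse fecal bacteria take up essentially no EdU over three hours in diluted supernatant, which probably cannot support their replication. Blend each supernatant 1:1 with reduced, hemin-containing BHI broth, and add the washed cells at 1:10. Fresh cells label in this about as well as in undiluted broth. Run pure-broth and no-EdU controls alongside, and check that the zero-hour sample labels before interpreting the others. You will be measuring how much replication potential survives storage, not how much replication was under way in the animal.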